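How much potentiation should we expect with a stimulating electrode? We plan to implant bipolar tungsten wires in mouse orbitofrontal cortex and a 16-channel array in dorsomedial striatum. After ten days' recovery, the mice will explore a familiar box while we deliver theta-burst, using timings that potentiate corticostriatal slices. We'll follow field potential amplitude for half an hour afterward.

Any number I gave you would be a forecast from one preparation applied to another. Copying a stimulus exactly doesn't copy the state of the system receiving it, so the effect may carry over fully, partly or not at all. Your forecast comes from cut tissue and your test is in a behaving mouse. It could be too high by nearly the whole effect, leaving you discarding good implants as faulty.

With optogenetic stimulation of this pathway in awake mice, theta-burst and 5 Hz can produce essentially no change, although minutes of 60 Hz give strong depression. Yet theta-burst can double awake responses at thalamus-to-cingulate synapses. Results are mixed between labs, nobody knows why, and the slim orbitofrontal evidence is only grounds for suspicion when you're using current.

So assume neither success nor failure, and measure it. Compare theta-burst with a few other trains and with a time-matched group receiving only test pulses. Record 30 minutes before and after, express amplitudes as percentages of baseline in one-minute bins, and average channels within each mouse. Subtract the controls' change from each stimulated group's change. That difference, with its confidence interval, is what to expect in your main experiment.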